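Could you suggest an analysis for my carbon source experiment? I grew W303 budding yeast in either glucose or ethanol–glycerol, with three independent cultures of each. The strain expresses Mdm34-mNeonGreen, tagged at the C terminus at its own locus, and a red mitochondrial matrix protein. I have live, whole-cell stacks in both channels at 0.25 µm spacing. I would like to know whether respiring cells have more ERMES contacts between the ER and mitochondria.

Most people would start by detecting the green spots on mitochondria and comparing the number per cell, and that is the right analysis here.

Spot counting becomes misleading when the tag is on the C terminus of Mmm1. That subunit is anchored in the ER, and in roughly a quarter of cells it forms foci that lie away from mitochondria and lack the other subunits, even when growth looks normal. Your tag is on Mdm34, a mitochondrial outer membrane subunit and a suitable reporter, so you can use the images you already have.

1. Outline the cells that are fully contained in each stack, treating buds the same way in both media.
2. Detect the green foci in three dimensions, so that a spot spanning several slices counts once. Apply the same detection criteria throughout.
3. Review the detections against the red channel in individual slices, as you normally would. ERMES sits on the mitochondrial surface, so a spot beside the matrix signal counts.
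4. Calculate the mean number of foci per cell for each culture. Compare the media using those three means per condition, and show the per-cell distributions too.
5. Check that the numbers are plausible. Expect five or six foci per cell in glucose and around nine in ethanol–glycerol. These guides rest on limited evidence, so use your own glucose cultures as the baseline.
6. If a count is unexpectedly low, look at mitochondrial shape, spot brightness and protein abundance before inferring that tethers were lost. The same amount of protein can gather into fewer, brighter foci.

Report the result as ERMES foci per cell, which is a reasonable measure of these contacts. It does not measure lipid transfer or include contacts made by other tethers.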